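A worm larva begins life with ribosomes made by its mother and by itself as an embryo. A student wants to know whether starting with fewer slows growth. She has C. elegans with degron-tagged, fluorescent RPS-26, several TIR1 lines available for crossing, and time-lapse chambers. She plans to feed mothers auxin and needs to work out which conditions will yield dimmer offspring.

Hatchling protein equals maternal loading plus embryonic synthesis minus embryonic loss. Auxin removes protein only where TIR1 is present, and later synthesis can refill the pool. Driver choice therefore precedes dose. Refilling might explain why the mainly distal gld-1p fails even at 1 mM, though this is unproven. Use sun-1p, spanning germline and early embryo, with 250 µM auxin for 24 hours from L4. Check that hatchling fluorescence per area falls roughly a tenth. Larval synthesis erases the deficit during L1, so fit d(ln V)/dt, where V is volume, over hours 2.5-6 after hatching.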